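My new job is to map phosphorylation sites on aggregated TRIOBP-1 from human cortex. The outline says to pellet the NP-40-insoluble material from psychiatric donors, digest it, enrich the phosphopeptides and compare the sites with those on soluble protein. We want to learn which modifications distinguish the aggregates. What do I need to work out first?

I need to know which pool I am digesting, since a peptide cannot tell me whether it came from an aggregate. TRIOBP-1 binds actin, and actin survives mild washing of rodent brain pellets. There are also human cortex samples in which patients have less TRIOBP-1 than controls in mild pellets, but detectable protein far more often in stringent ones. The mild pool might be largely functional protein, though that hasn't been shown. Either way, I can't label its sites as aggregate sites.

I'll use cold Triton extraction, two 1.6 M sucrose washes, 16 hours with DNase I in 1 M NaCl plus magnesium and calcium, another salt wash and two 0.5% sarkosyl washes. Wash spins will be 130,000 × g for 45 minutes, with protease and phosphatase inhibitors throughout.

First I'll blot input and pellet from tissue with aggregated DISC1, requiring actin to go and DISC1 to stay. Yields may be low, so I'll then screen donors for a surviving TRIOBP-1 band, pool the positive pellets, and map that material as the likely aggregate.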